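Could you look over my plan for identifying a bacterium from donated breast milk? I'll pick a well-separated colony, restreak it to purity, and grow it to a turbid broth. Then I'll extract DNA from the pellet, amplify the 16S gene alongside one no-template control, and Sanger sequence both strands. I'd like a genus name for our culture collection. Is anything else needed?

Your plan is sufficient. Sequencing a bacteria-poor milk sample directly would be harder, because trace contaminants appear erratically and can miss the control while turning up in the sample. You, however, are extracting a dense pure culture. Its DNA will overwhelm any stray molecules, and a consensus sequence reflects the dominant template. Confirm that the negative control gives no band and that the traces are clean. Then assemble the two reads, compare the consensus with a curated 16S database, and record the genus.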